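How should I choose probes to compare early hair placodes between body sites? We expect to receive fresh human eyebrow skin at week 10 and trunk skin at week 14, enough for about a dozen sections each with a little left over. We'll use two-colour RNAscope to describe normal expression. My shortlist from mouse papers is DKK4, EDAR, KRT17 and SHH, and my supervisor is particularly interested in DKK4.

**Best answer:** Everything on that list was selected in one species for use in another. Such lists tend to transfer only in part, because the same anatomy and pathway can come with different gene expression. Define placodes by the wrong entry and you will undercount them at both sites, with few sections left to discover why.

Which entries transfer has to be learned gene by gene. EDAR and SHH do, whereas KRT17 isn't enriched in human placodes. DKK4 is essentially undetectable in uncultured human fetal sections, even where other WNT targets are expressed. That finding is unexplained and rests on limited evidence, but you should plan for a blank. An RT-PCR band wouldn't change this advice, as it can come from transcripts too scarce to see.

Fix most of the tissue immediately. Use EDAR with SHH for the site comparison, and EDAR with DKK4 on adjacent sections.

Put the leftover skin on filters in DMEM with 5% fetal bovine serum. Give half 250 ng/mL WNT3A and 500 ng/mL RSPO2, give the rest vehicle, and incubate at 37°C for about 20 hours. Expect weak DKK4 from culture alone and much more with stimulation, neither of which represents normal expression. If the stimulated piece is blank, sort out the probe or treatment. If it stains and your native EDAR-positive placodes don't, tell your supervisor that DKK4 is below detection.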